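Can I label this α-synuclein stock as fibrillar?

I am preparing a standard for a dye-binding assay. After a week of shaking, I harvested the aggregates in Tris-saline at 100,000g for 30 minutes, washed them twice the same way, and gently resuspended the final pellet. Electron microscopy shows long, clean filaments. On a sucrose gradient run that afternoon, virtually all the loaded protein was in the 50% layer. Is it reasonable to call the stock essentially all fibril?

Yes, it is. A band at 50% sucrose can mislead when you load an entire aggregation reaction, because dense oligomers can travel there alongside fibrils. Such samples need their fibrils pelleted and quantified first, with the supernatant then going onto the gradient.

Your stock, though, is a washed pellet. Those oligomers remain soluble during 30 minutes at 100,000g in plain buffer, so you poured them off while harvesting. With clean filaments on the grid, you can take the band at face value and label this stock fibrillar.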